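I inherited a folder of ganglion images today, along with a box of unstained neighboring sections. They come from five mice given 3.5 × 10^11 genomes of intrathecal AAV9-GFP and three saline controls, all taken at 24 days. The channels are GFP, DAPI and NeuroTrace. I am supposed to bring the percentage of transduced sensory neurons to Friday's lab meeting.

My instinct is to draw outlines with GFP off, which keeps brightness from steering me. But that assumes every neuron still takes up NeuroTrace. After this much vector, some of the brightest may not, and I would be selectively discarding positives.

How much could that matter? By arithmetic, missing a fifth of the positives turns a true 60% into about 55%. I don't know my missed fraction, so I need to look.

I'll do the blinded outlines of nucleated neurons, threshold against saline, and then hunt through unsaturated GFP for positive, neuron-shaped cells with nuclei that I skipped. Each goes into both numerator and denominator. Since that fix isn't validated, each mouse gets a before and an after value. Neurons lacking both signals will still escape me, so a second neuronal marker is worth adding.

Dead neurons won't be in either count. I'll note knots of small nuclei and get the spare sections stained with H&E, then score mononuclear cells and satellite cell nodules blind. If there are lesions, Friday's slide will show them and say "percentage of surviving neurons."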